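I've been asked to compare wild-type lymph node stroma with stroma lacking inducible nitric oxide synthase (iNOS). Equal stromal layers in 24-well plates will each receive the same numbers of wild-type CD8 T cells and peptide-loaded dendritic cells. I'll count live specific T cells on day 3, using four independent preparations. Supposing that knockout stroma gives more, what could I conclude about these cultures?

I would be assigning a final count to one function of a deleted gene. Such assignments go wrong when the manipulation also removes another function that feeds the same number.

This pairing of knockout stroma and wild-type blood cells resembles a marrow chimera. Irradiated iNOS-deficient hosts can fail to trap circulating lymphocytes, even though intact knockouts manage it, and the shortfall can reverse the apparent effect on expansion.

But that requires cells to arrive through a circulation. Mine arrive by pipette, in equal numbers, and cannot leave. Any difference must come from division or survival, so I need no recruitment controls. I'll compare counts across the four preparations as planned, and take a consistent increase to mean that stromal iNOS limits net T cell expansion in these cultures.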